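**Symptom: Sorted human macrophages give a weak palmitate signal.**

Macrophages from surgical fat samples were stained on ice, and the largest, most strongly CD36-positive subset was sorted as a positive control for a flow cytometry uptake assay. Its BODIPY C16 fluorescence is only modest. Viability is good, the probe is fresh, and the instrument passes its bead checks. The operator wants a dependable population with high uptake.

Measure uptake across all subsets before choosing the control. Suspend one million unsorted cells in 200 µl RPMI with 0.5 mM BSA and 5 µM BODIPY C16, adding 5 nM TMRM and 20 nM MitoTracker Deep Red. After 20 minutes at 37 °C, wash twice with cold BSA buffer, label for viability and identity, and read promptly. Rank subsets within each donor.

The sort may have discarded the best cells. Among naive mouse peritoneal macrophages, selecting for size and cold CD36 brightness picks residents, although MHCII+CD206+ cells take up more. MHCII-high cells there raise surface CD36 within the assay's duration.

To look for this, warm one aliquot for 20 minutes, keep another chilled, and stain both. Subtract background and take the warm-to-cold CD36 ratio separately for every subset. A ratio exceeding one suggests that the sorting stain underestimated available receptor.

Seek support from intracellular CPT1A, mitochondrial potential and CD36/PPARG transcripts, whose counterparts track uptake in mouse peritoneum. The reversal cannot be assumed in human fat, so let direct uptake decide.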